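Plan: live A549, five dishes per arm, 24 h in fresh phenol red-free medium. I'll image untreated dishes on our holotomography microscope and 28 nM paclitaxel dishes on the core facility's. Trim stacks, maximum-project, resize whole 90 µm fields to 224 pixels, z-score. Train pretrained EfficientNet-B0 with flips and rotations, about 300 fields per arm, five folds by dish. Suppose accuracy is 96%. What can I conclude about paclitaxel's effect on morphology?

A classifier can use anything that consistently separates the arms, and here the microscope changes along with the drug. Each instrument has its own illumination, speckle, calibration and reconstruction artefacts, even if the models match. Maximum projection can accentuate noise peaks, resizing to about 0.4 µm per pixel preserves halos and background texture, and z-scoring removes only offset and scale. Flips and rotations leave most of this signature intact. Splitting by dish cannot help, because every held-out dish retains the same pairing of instrument and treatment. That signature alone could readily give 96% accuracy.

Handling adds a second difference. Carrying live dishes to the core can cool them and let bicarbonate-buffered medium turn alkaline, while a different stage incubator may alter spreading. Equilibration should make this modest, but it also tracks treatment. The paclitaxel solvent, presumably DMSO, is a much smaller concern, since 0.1% or less is unlikely to reshape A549 cells appreciably.

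The result would therefore show that the two image sets are distinguishable, while establishing nothing about paclitaxel's effect. Exposure to 28 nM for 24 hours probably does cause mitotic rounding and multinucleation, but the same accuracy could arise with an inactive drug. Treated and vehicle-matched dishes should be imaged on one microscope, interleaved within sessions and handled identically. If both instruments are needed, each should image both arms. Running untreated dishes from the core through the existing model is a quick diagnostic: if they are called treated, it has learned the instrument or site.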